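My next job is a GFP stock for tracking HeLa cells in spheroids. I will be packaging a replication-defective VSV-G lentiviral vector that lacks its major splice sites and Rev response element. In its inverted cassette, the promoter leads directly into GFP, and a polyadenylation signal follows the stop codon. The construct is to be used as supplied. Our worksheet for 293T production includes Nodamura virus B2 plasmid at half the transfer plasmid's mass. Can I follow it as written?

I remember one situation in which B2 backfires. In the ecotropic Q γ-retroviral vector made in 293T cells, it lowers titer if the inverted EF-1α cassette already carries a termination insert. That insert is a genome-sense intron with an antisense polyadenylation signal, placed just after the transcription start to stop the opposing transcript early.

So what matters is what lies between my promoter and GFP, and nothing does. The polyadenylation signal after the stop codon is just the normal end of the cassette. Whatever makes B2 and the insert work badly together, I have no insert for it to act on.

That leaves me with an ordinary inverted cassette. These lose titer, probably through double-stranded RNA formed by the opposing transcripts, and B2 suppresses RNA interference. In this stripped VSV-G lentiviral backbone, B2 helps about as much as the insert alone does, so I lose little by being unable to reclone. Neither restores the titer fully, and I'll allow for that in the volume I collect.

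My steps are the routine ones.

1. I'll seed the 293T cells the day before, under our normal containment for lentiviral vectors.

2. I'll transfect the transfer, packaging and envelope plasmids in the worksheet's amounts, with 1 μg of B2 plasmid for every 2 μg of transfer plasmid.

3. I'll collect and filter the supernatant at the usual time, then freeze it in aliquots.

4. I'll put dilutions of a thawed aliquot on counted HeLa cells and choose a well with under 25% green cells.

5. I'll multiply that well's positive fraction by the cells seeded and divide by the supernatant volume in mL. That gives the transducing units per mL to write on the tubes.

I'm following the worksheet, with B2 included.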